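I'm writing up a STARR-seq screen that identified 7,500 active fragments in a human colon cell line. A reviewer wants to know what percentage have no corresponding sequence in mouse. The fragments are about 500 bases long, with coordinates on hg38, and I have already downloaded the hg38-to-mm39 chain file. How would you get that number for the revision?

Use both your chains and an independently generated multispecies alignment, such as Ensembl EPO, and report the fragments that neither places. Each misses real orthologs, so even lenient liftOver would give too high a percentage. On the same assemblies, count liftOver successes at minMatch 0.1 as A, fragments with at least one base aligned to a mouse base in EPO as B, and fragments in both sets as C. Give the reviewer 100 × [1 − (A + B − C)/7,500]. Do this even if A and B are nearly equal, because their members can differ substantially.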